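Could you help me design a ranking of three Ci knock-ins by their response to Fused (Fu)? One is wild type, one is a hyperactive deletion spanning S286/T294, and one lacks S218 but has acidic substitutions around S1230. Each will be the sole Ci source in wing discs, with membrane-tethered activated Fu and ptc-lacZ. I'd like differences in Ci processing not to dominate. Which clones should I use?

Be careful about equalising variants by removing the machinery that treats them differently. That machinery may have other jobs, which matter more to some variants than to others. The ranking then reflects dependence on what you removed.

You could block processing with cos2 clones, but Cos2 probably also helps Fu activate Ci through an incomplete set of sites. Both your mutants have incomplete sets, so you could rank a strong responder last.

With Cos2 absent, expect Fu to roughly double wild-type activity, to lower the deletion's activity or leave it level, and to do little to the acidic variant. Even a hyperactive deletion that responds strongly with Cos2 can be inhibited without it. We don't know why, so predict from the sites each allele has lost as well as those it keeps.

Rank them in smo clones that retain Cos2, subtracting activity without activated Fu from activity with it. Run smo cos2 clones as a separate, two-sided comparison. To address processing, stain full-length Ci in both backgrounds, which will help distinguish less protein from less active protein.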